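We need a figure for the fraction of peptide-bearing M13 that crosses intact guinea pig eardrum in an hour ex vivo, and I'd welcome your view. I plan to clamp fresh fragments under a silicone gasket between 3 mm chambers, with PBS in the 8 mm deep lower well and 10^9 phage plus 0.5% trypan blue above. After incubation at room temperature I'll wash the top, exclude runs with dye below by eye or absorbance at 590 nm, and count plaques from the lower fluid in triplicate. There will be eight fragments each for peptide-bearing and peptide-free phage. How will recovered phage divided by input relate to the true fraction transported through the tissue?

Phage placed on top can remain there, lodge in the tissue, cross it or bypass it. Bypass deserves sizing up. Your dye has an undiluted absorbance of roughly a few hundred, so with similar chamber volumes you could miss a leak of a few parts in 100,000, equivalent to tens of thousands of phage by bulk flow. However, dye diffuses through pinholes far faster than a micrometre-long filament, making the screen more sensitive than that. Peptide-free phage also face the same seals, so leakage would have to favour the peptide group consistently across eight fragments to mimic transport. That is unlikely.

Phage washed off or still inside the membrane have not crossed and are rightly excluded. Those emerging enter roughly 60 µl of PBS, where M13 is stable for an hour and cannot multiply without bacteria. Adsorption to the walls or inactivation in transit could lose some, probably modestly.

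Recovered phage divided by input should therefore approximate the true fraction delivered in an hour under these conditions, perhaps slightly low. Mix and recover the whole lower volume, titre each input on the same host, and subtract the peptide-free fraction to obtain the peptide-dependent component.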